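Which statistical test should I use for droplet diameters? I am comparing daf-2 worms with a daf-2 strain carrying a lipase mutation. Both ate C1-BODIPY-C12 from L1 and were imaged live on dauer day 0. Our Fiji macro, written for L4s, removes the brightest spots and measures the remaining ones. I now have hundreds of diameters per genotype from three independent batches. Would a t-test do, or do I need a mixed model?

Remeasure first, because your macro is probably deleting the droplets. This dye is brightest in gut granules at L4, but in fresh daf-2 dauers the bright spots are mostly lipid droplets. Check by imaging day 0 daf-2; glo-4 dauers, which lack gut granules, with the same dye and settings. If the pattern persists, rerun the macro with bright objects included. If it vanishes, measure droplets by fixed staining instead. Then fit a mixed model, with genotype as a fixed effect and batch and worm as random effects.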